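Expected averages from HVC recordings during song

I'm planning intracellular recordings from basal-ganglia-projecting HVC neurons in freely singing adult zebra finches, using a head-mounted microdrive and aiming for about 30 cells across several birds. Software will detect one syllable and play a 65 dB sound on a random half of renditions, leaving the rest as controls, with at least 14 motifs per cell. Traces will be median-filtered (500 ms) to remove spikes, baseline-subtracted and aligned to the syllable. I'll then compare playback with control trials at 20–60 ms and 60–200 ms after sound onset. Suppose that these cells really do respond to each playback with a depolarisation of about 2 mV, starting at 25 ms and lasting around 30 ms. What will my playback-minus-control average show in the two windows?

The 500 ms median filter is far too long for this response. A running median suppresses events much shorter than half its window, so it will remove a 30 ms depolarisation along with the spikes. The response occupies only 6% of the samples in the window. On a fluctuating membrane potential, it might nudge the median by roughly 0.1 mV, but that shift would be smeared over about 250 ms on either side, and subtracting a nearby baseline would cancel much of it.

Your playback-minus-control average will therefore be essentially flat in both windows, even though every cell responds. More cells or motifs will not restore the waveform, because it is lost from each trace before averaging.

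Use a median window of about 5 ms, or clip the spikes and interpolate across them. You should then see a peak near 2 mV, a mean of up to roughly 1.5 mV at 20–60 ms, and about zero at 60–200 ms. Adding a synthetic 2 mV, 30 ms bump to raw control traces will confirm that the revised analysis preserves it.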